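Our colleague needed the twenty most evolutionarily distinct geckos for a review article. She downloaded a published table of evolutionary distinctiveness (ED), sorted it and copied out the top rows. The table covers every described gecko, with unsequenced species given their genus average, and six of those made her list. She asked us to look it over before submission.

Those six places are not yet earned. Tree-derived scores can hold up despite missing species, but genus averages tend to run roughly 40% high, and other imputation methods can run low. She should take the best-sampled dated gecko phylogeny, constrain missing species to their genera and sample complete trees. On each, she should sum branch length divided by descendant species count from root to tip, then rank the medians. Failing that, the six need independent divergence dates. Findings vary between labs, so she should compare old and new scores for geckos specifically.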